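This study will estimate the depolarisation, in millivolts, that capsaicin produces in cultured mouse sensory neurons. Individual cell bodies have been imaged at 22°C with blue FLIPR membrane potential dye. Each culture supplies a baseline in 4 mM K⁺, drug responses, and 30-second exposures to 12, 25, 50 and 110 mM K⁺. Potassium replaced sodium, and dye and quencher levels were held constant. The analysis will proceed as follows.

A hurried conversion could misstate the capsaicin effect twofold in either direction. Goldman-Hodgkin-Katz voltages based on borrowed permeabilities can shrink it, while Nernst voltages exaggerate it if K⁺ does not dominate the potential. We will therefore use a Nernst calibration with acceptance rules.

**Estimation.** For each culture, we will regress ln(F/F0) on ln(K/4 mM), where F/F0 is background-subtracted fluorescence relative to baseline. Only concentrations above 10 mM will enter, with a free intercept and a linearity check. The slope is −z, where z is the dye's apparent charge. Responses will be calculated as ΔV = (25.4 mV/|z|) × ln(F/F0).

**Acceptance.** We expect z near −0.7 and will accept magnitudes around 0.6–0.7. At 1 or more, we will suspect underestimation and re-examine the voltage axis. Well below 0.6, the neurons may be depolarising less than predicted, overstating changes twofold or more. Such calibrations will be withheld until verified by perforated patch with simultaneous imaging.

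**Limits.** Agreement with voltage clamp to roughly 10% is possible, but remains unconfirmed for these neurons. We will report changes only.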